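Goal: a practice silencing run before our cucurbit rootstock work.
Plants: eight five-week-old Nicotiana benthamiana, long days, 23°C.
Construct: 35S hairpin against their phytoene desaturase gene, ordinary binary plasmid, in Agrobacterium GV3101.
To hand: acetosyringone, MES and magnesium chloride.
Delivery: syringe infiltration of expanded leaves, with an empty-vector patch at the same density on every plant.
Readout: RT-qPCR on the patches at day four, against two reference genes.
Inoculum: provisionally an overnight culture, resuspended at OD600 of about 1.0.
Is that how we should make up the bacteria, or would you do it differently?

An OD600 of 1.0 tells you roughly how many bacteria are in the syringe, and what you need from them is T-DNA delivery to most cells in the patch. With GV3101 and expanded leaves of five-week-old benthamiana at 23°C, that is a safe expectation. The density is within the ordinary working range, and you have the ingredients for the usual induction buffer. A denser inoculum can stress leaves, but four days is short and your matched empty-vector patches account for the general response to bacteria. I see no reason to titrate it.

The readout takes one more step. RT-qPCR counts whatever template lies between your primers, and you want that count to mean surviving endogenous phytoene desaturase message. The hairpin contains part of the same gene and will be strongly transcribed in exactly the tissue you harvest. If the amplicon lies within that fragment, hairpin RNA or residual plasmid DNA could hide a real knockdown, or even look like increased expression. Neither the reference genes nor the empty vector would correct this. You haven't said where the primers sit, so they may already be fine.

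Spread of silencing into the control patches is much less worrying. This plasmid does not produce a moving virus, and by day four any effect should be overwhelmingly local to the infiltrated tissue. That is also a reasonable time to see the transcript fall. Mature leaves may show little or no bleaching, but your measurement does not depend on it, and eight plants with paired controls are ample for practice.

Make up the bacteria as you proposed. Pellet the overnight culture, resuspend it at OD600 1.0 in 10 mM MES at about pH 5.6, 10 mM magnesium chloride and 150 µM acetosyringone, and leave it for two to three hours at room temperature, treating the empty vector identically. Just compare your primer positions with the hairpin sequence beforehand. Keep the pair if it amplifies a region outside the insert, and otherwise order one that does.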